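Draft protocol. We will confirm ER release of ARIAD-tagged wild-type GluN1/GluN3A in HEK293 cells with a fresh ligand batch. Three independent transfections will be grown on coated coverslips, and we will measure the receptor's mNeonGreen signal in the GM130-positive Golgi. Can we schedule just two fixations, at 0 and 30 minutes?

Comments. This infers delivery from buildup, which fails if material disappears too fast to collect. An enzyme reporter of yeast self-digestion can stay near background, for example, probably because cell division keeps thinning it out.

GluN1/GluN2A can likewise give a flat Golgi curve despite export, for uncertain reasons, and is then better assayed by surface staining at 60 minutes. Reports conflict, so check that if you ever change subunits. The failure needs cargo that doesn't accumulate, however, and yours contains GluN3A, which does enrich in the Golgi of these cells at 30 minutes. Two fixations will do.

1. Add 1 µM ligand about 24 hours after transfection.
2. Fix at 0 and 30 minutes, permeabilize, and stain for GM130.
3. Look for a rise in the ratio of mean receptor intensity inside the mask to that outside.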